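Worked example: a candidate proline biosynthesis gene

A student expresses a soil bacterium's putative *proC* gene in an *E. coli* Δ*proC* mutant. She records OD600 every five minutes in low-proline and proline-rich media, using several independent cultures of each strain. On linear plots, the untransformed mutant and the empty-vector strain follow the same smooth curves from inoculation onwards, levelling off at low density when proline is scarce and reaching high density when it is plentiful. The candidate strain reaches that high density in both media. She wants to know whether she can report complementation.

Report complementation, using the empty vector as the negative control in the ordinary way.

That comparison misleads when the vector itself damages the host and an insert relieves the damage. In *E. coli* GR536, for example, intact pBAD30 promotes lysis by a ϕ80 prophage, and disrupting the cloning site reduces it. The warning is an empty-vector culture that stalls or dips early while the plasmid-free host keeps growing, even with ample nutrients. Here those two strains coincide in both media, and the readings are close enough together to expose a brief collapse. There is no vector-induced growth defect for the insert to relieve, so phage assays and a replacement control are unnecessary.

The analysis proceeds as follows.

1. Subtract the appropriate medium blank from each reading. Average any technical replicates so that each independent culture contributes one curve.

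2. Apply one growth measure to every strain. Final density is suitable because the supply of proline limits how much biomass the mutant can make.

3. Within each medium, subtract the mean final density of the empty-vector cultures from that of the candidate cultures. Give each difference with a confidence interval.

4. Confirm that the benefit depends on proline scarcity by comparing those two differences, for example through the construct-by-medium interaction in a two-way analysis of variance. Complementation predicts a clear advantage in low proline and little or none in rich medium, which is the pattern she describes.

5. Present the curves for all three strains, stating the proline concentrations, expression conditions, and number of independent cultures.

She can conclude that the gene complements the Δ*proC* growth defect under these conditions. Growth is indirect evidence of the chemistry involved, so a direct claim about the reaction catalysed would need an enzyme assay.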